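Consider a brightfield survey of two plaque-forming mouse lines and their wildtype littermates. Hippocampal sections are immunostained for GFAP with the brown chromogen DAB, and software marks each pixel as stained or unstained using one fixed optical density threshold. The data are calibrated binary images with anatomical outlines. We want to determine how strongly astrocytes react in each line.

Let plaque neighborhoods occupy a fraction f of a region, with stained fraction c inside them and b outside. Total coverage is then T = fc + (1 − f)b.

If wildtype coverage is w, it follows that T − w = f(c − w) − (1 − f)(w − b). When f is small, even modest GFAP loss between plaques can make this negative despite intense local gliosis. We therefore need a separate estimate of fc.

Crowded astrocytes touch, so their pixels form large connected objects. Keeping only those objects from the same binary image, without splitting or filling them, gives C = Σ retained area / Σ region area, which approximates fc. Pool sections within each mouse. Try a minimum of 1400 µm², a value for 40 µm sections at 10×, and fix it after piloting on DAB images.

Because f and b vary anatomically, report both 100T and 100C for each subregion.

Nothing requires b to fall, and reports conflict, with most finding T increased. Test the assumptions with overlays, neighboring settings and an amyloid co-stain.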